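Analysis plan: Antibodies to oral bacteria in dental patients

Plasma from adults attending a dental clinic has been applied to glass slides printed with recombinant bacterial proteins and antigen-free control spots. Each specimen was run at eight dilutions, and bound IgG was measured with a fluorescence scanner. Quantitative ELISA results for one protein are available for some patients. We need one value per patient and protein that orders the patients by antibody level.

Use the area under each dilution curve (AUC) as the primary value wherever patients' curves level off at widely different heights. Polyclonal samples need not share a maximum, and a flat stretch can still carry information about antibody level. An individually fitted EC50 locates only the midpoint, so a dim curve and one a hundred times brighter can receive identical scores.

We will first overlay the unscaled curves for each protein. We will then subtract the control-spot signal and integrate against log dilution, multiplying the mean of each adjacent pair of readings by their spacing and summing. Every patient will contribute the same dilution range.

As a simpler candidate, we will calculate log(antigen spot / control spot) near 1/100. Bright specimens that converge at the scanner's limit will need further dilution.

Support for these readouts comes from one bead format, so their performance on slides needs checking. We will plot both, along with EC50, against the ELISA values and compare Spearman correlations. EC50 remains acceptable for proteins whose curves share a plateau.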